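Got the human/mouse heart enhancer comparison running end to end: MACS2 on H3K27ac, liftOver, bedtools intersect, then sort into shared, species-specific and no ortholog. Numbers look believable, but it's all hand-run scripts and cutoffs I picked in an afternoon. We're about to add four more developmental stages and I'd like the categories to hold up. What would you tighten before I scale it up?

I'd tighten the definition of species-specific first, because a peak that narrowly misses the cutoff in one species currently looks like a real difference. Count reads over the union of orthologous regions in both species, account for region length, and test with DESeq2. Require, say, FDR below 0.05, a twofold difference and near-background signal in the other species, leaving borderline cases as ambiguous.

- Use identical MACS2 settings and comparable depth, require peaks in two biological replicates, and remove blacklisted regions and those within 2 kb of a TSS.
- Lift in both directions, starting at minMatch 0.1, and require regions to map back to their origin. Separate ambiguous mappings from failures.
- Even permissive liftOver inflates "no ortholog", because its chains miss regions that other aligners find. Also query an independently built multispecies alignment such as Ensembl EPO, and spot-check gene order around rescued regions. Call a region "unaligned" only if both fail, and remember that failure doesn't prove absence.
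- Build one region set across all stages so that coordinates stay fixed.
- Match stages by heart development landmarks and check neighboring stages, since a timing shift can mimic species specificity.

Then put it in Snakemake or Nextflow, with cutoffs in one config file and pinned software, genomes, chains and alignments, and confirm that it reproduces your current results under the old settings. Before adding stages, vary minMatch (0.1, 0.25, 0.5) and the peak threshold to see whether your conclusions survive. Also run two same-species replicates through the classifier, as the "specific" fraction there gives you a noise floor.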